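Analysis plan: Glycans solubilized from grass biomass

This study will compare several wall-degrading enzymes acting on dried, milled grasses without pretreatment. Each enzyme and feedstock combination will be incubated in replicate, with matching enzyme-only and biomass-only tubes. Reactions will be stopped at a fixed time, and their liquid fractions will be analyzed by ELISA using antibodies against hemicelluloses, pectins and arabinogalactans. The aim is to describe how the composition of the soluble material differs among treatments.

The biomass is un-pretreated and the fraction of interest is liquid, which makes the stopping step critical. A conventional 5 minutes at 95 °C can erase much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably through precipitation of protein-bound glycans. Uniformly heated controls would leave this undetected.

Digests will therefore be iced for 5 minutes, centrifuged (4,000 × g, 15 minutes, 4 °C), filtered cold (low-binding, 0.2 µm), snap-frozen and held at −80 °C. Wells will receive 300 ng of glucose equivalents.

Because supporting evidence covers few tissues and conditions, additional biomass-only tubes will be heated. Heat will be acceptable for an antibody group only where heated and unheated values agree within replicate variation.

Residual activity will be assessed by coating a clarified control containing soluble substrate, with and without freshly added enzyme. If enzyme reduces the signal, substrate epitopes will be read from heat-inactivated aliquots, while pectins and arabinogalactans will still be read unheated. A reducing-sugar assay will confirm hydrolysis, since short oligosaccharides do not bind to plates.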